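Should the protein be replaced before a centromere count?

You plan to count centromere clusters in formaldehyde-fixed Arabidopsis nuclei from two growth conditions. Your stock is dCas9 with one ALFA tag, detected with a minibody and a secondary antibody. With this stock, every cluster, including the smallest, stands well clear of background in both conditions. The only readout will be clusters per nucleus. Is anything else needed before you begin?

No change of protein is needed. The construct matters when centromeres are too faint for the intended measurement. In that case, six tags at each terminus give about five times the signal of one tag, relative to tracrRNA, with this antibody pairing. Here, even the smallest clusters are already distinct, and you are only counting them. A brighter spot still counts as one spot, so cloning and purifying another protein would cost time without altering the answer.

Follow your normal procedure.

1. Assemble the singly tagged dCas9 with the centromere guide and fluorescent tracrRNA. Use the same protein batch and concentration for both conditions, and set aside a slide for a no-guide control.

2. Wash the slides for 30 minutes at 37°C in 0.2% Triton X-100 in Tris-HCl (pH 9.0). It is not clear that this wash is required, but keep it consistent across slides.

3. Add the ribonucleoprotein, then incubate, wash and post-fix as you normally do for CRISPR-FISH. Block with 4% BSA.

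4. Incubate with anti-ALFA minibody at 1:500 for one hour at 37°C, and wash away unbound reagent.

5. Incubate with anti-rabbit Alexa 488 at 1:100 for another hour at 37°C. Wash, counterstain the DNA and mount.

6. Collect stacks through whole nuclei so that clusters above or below the middle plane are included. Use the same settings for both conditions, and avoid saturation, which can make neighbouring spots appear joined. Confirm that the no-guide slide lacks centromere-like foci.

7. Code the images so that the scorer does not know the condition. Apply one rule for touching spots throughout, and compare counts across independent plant samples.

Go ahead with the singly tagged stock and report the cluster counts as planned.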